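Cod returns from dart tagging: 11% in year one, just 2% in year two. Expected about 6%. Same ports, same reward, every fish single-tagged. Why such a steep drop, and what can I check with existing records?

My first suspect is tag shedding, since darts that miss the fin supports can work out over months. However, you got a third of the expected returns, which would mean losing roughly an extra two thirds of the tags in a year. That is too much for well-seated darts, so look for an application problem or a second cause. Next come fish or fishing effort moving elsewhere, higher mortality than you assumed, and fading reporting as publicity lapses or tags foul. Immediate tagging deaths and consistently low reporting would reduce both years proportionally.

Check the expectation first. Recalculate by months at liberty, allow for late reports, remove fish already caught and exclude the first one to three months. If a burst of recaptures near the release site inflated the 11%, then 6% may never have been realistic.

Next, compare the ratio of second-year to first-year returns by tagger, tag batch and release size. A collapse for one tagger or batch among fish released together is your best evidence of shedding, especially with notes of loose tags or scars. A steeper drop in larger cod points towards migration or fishing mortality. Put intervals on these ratios, as the counts will be small.

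Then calculate returns per tonne landed by area, gear and quarter. If the shortfall disappears, the fishery changed. Increasing recapture distances suggest emigration, while a matching decline of those year classes in surveys suggests mortality. Boats or processors that stopped returning tags while still landing cod suggest reporting, although normal returns from newer releases would argue against that.

Single-tag records cannot cleanly separate shedding from mortality, so avoid treating this drop as a survival estimate. Next time, double-tag about a third of the fish, tug each dart to confirm that it has locked, and put high rewards on a separate 10% to estimate reporting.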